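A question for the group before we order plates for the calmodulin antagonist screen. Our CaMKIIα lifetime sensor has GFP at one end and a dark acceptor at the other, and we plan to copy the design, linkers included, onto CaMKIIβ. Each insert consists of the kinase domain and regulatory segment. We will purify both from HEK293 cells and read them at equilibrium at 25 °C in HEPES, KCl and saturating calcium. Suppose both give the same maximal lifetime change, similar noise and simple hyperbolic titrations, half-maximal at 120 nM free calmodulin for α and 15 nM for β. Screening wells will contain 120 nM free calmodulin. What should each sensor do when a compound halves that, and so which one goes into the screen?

Both titrations are hyperbolic, so the bound fraction is free calmodulin divided by the sum of free calmodulin and the half-maximal concentration. At 120 nM, α is 50 percent bound, and at 60 nM it is 33 percent bound. Over the same drop, β goes from 89 to 80 percent. Thus α moves through about 17 percent of its full range and β through about 9 percent. With equal ranges and similar noise, α offers nearly twice the signal relative to noise, because the tighter sensor stays close to saturation.

The lifetime itself reports how quickly excited GFP decays, which depends on the distance and orientation of the acceptor. Calmodulin binding opens the kinase and reduces energy transfer, so an antagonist should shorten the lifetime of either sensor. The question is whether anything else in these wells could hold the sensor open or mimic its closing.

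Autophosphorylation could trap calmodulin, but the buffer has no ATP. The inserts lack the association domain, so transfer between neighbouring subunits of a holoenzyme should not arise. Phosphorylation or calmodulin carried over from HEK293 cells, and any awkwardness of the copied linkers in β, would already be reflected in the stated titrations. Slower release from β does not matter at equilibrium, and saturating calcium makes small calcium variations unimportant. Depletion by the sensor does not alter the arithmetic either, since the concentrations given are free ones.

The compounds are the remaining source of false signal. A fluorescent compound can mix its own decay into the measurement, while a quencher or a kinase-domain binder can shift the lifetime without touching calmodulin. Those risks apply to both isoforms and give no reason to prefer β.

I would put α into the screen at 120 nM free calmodulin and order the plates, expecting a halving to shorten its lifetime by about a sixth of the full range. The one check is to reread hits without calmodulin, where a true antagonist should leave the lifetime unchanged. Given the stated curves, I am very confident in this choice.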